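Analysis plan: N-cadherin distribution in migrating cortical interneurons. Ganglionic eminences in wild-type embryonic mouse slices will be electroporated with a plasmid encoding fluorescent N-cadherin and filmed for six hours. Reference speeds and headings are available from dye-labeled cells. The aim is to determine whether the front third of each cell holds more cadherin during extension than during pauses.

These images arise from reporter expressed in addition to native cadherin. Because full-length protein can arrest migration, and nonadhesive versions with tails resemble dominant negatives, our construct will lack both EC2–EC4 and the tail. GFP will directly follow the transmembrane segment's adjoining charged residues, leaving localization to lateral association with endogenous protein.

As this design is barely tested beyond its original setting, analysis will require normal migration in the brightest cells, plus colocalization and co-immunoprecipitation with mCherry-tagged intact cadherin. We will then compare front-third fluorescence, divided by the cell total, between phases.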